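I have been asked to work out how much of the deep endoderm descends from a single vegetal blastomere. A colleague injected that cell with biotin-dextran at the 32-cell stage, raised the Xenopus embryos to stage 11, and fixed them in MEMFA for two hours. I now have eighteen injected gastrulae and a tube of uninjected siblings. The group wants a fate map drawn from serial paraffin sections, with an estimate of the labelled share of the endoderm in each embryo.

I will clear these embryos in pure xylene overnight, for 12–16 hours. The map depends on the vegetal yolk staying on the slide, because any piece that drops out takes its labelled cells along. Half an hour would seem safer, given xylene's reputation for making tissue brittle, but yolky early stages reportedly cut better after the long soak. Packed yolk may release alcohol slowly and so exclude wax, although that explanation is untested.

My schedule is 24 hours in 70% ethanol, an hour in absolute ethanol, an hour in absolute isopropanol, and then xylene from evening to morning at room temperature. After one hour in paraffin at 65°C, I will embed and cut at 8–10 μm.

Biotin-dextran survives this, so I can dewax, rehydrate and detect it with streptavidin–alkaline phosphatase and BM purple.

The timing rests on one laboratory's qualitative experience, so the uninjected siblings go first. If their centres fall out, I will look for incomplete dehydration, clearing or infiltration before I consider less xylene.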